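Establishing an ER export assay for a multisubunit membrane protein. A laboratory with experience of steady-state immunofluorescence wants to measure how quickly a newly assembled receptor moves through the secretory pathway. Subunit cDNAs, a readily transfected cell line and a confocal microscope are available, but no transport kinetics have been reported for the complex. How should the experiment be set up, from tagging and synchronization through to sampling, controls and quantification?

I would use RUSH (retention using selective hooks), in which an ER streptavidin hook holds a subunit tagged with streptavidin-binding peptide (SBP) until biotin releases it.

- Tag a subunit that needs its partners to leave the ER, so that export reports assembly. For a luminal N terminus, place SBP and GFP after the signal peptide and use streptavidin-KDEL. A cytosolic tag needs a cytosol-facing hook. Confirm that the tagged receptor still functions and reaches the surface.
- Transfect equal amounts of each subunit initially, and allow 16 to 24 hours for assembly. Use DMEM, which lacks biotin, and add avidin if serum biotin causes leakage, washing it out before release.
- Release with 40 µM biotin at 37°C. Cycloheximide at 50 to 100 µg/ml limits the contribution of new synthesis.
- Pilot broadly, fixing at 0, 10, 20, 30, 45, 60, 120 and 240 minutes, then concentrate samples around the rise. Stain the extracellular tag before permeabilization, and GM130 afterwards.
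- Include no biotin to measure leakage, biotin from transfection to show the endpoint, the tagged subunit alone to test assembly dependence, and a proven cargo such as RUSH E-cadherin.
- Acquire unsaturated z-stacks at fixed settings, covering about 30 modestly expressing cells per time point in three independent experiments.

Subtract background, make Golgi masks from GM130, and plot Golgi fluorescence as a fraction of the cell total, alongside surface signal normalized to GFP. Report half-times for Golgi accumulation and surface arrival, treating experiments as the replicates. An early Golgi rise, if present, best reflects ER export, because later values also depend on Golgi exit. Slow cargo may never give a clear peak, so measure ER depletion too.

Even promptly delivered receptors, such as GluN1/GluN2A NMDA receptors in HEK293 cells, can give a flat Golgi curve. This may not hold in every setup, so check your own subunit combination in the pilot. If it reaches the surface without Golgi accumulation while E-cadherin peaks normally, measure surface arrival, remembering that this also reflects later transport and internalization.

Live imaging every one to two minutes is better when cells respond asynchronously. If tagging disrupts the receptor, or assembly time itself matters, use metabolic pulse-chase with Endo H digestion, provided a subunit acquires complex N-glycans. RUSH lets assembly happen during retention, so it mainly measures the transport that follows.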